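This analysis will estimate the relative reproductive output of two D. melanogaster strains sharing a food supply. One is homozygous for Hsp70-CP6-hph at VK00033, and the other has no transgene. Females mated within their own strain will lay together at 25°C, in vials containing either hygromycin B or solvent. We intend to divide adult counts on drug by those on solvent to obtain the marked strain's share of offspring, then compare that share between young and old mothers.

The marker is Hsp70-driven hph, which needs developmental heat shock at this site, although G418, puromycin and blasticidin markers there do not. Without heat, dead carriers would be misread as low reproductive output. Both drug and solvent vials will therefore receive 30 minutes at 37°C, three-quarters submerged, beginning 24 hours after setup and recurring every two days for a week. We will titrate the strains separately under that schedule, spanning at least 35 to 65 µg/mL. Shares will be calculated at the lowest dose that eliminates non-carriers without appreciably reducing carrier survival.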